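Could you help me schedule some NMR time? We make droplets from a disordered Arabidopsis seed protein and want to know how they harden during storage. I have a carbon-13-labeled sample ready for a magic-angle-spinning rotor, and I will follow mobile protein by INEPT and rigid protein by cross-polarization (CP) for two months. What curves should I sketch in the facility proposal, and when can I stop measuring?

Sketch two independent curves. CP may appear within hours, grow and level off, so start immediately after packing. INEPT may dip slightly, then climb and sharpen over weeks despite the accumulated solid. The remaining liquid protein probably tumbles faster, so more of its signal survives the transfer delays. A forced decay would miss this, and a rise alone does not show that solid has dissolved. Book sessions beyond the CP plateau, since INEPT can keep climbing. Results are mixed across laboratories, so check your seed protein by tracking linewidths and proton and carbon T2.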